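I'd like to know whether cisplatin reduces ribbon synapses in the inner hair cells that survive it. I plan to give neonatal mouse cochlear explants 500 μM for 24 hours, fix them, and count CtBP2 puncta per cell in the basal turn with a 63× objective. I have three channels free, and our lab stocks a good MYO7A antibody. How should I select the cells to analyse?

Selection matters here because the treatment could influence which cells qualify for measurement. If admission depends on a protein that stressed cells lose, you study the least affected ones and presume the rest gone. People sorting brain microglia face this after developmental loss of the actin regulator Arp2/3. For unknown reasons, a subset has little of the usual sorting marker, so standard selection risks discarding the most altered cells.

Choosing by MYO7A would leave you with a few unusually bright cells, or none. You would overstate cell death, and could understate synaptic damage if the dim cells have suffered more.

At your dose and duration, MYO7A becomes barely detectable, even in inner hair cells, although nearly all remain. Inhibited protein synthesis is the probable reason, and staining comes back almost fully after 24 hours without cisplatin.

Give two of your channels to phalloidin and a nuclear dye. Collect stacks from the bundles through the supporting cell nuclei, and include every inner hair cell with a bundle or cuticular plate above an intact nucleus, confirming the layer in side views. Make that list before looking at the puncta. Use the last channel for MYO7A, with an extra high-gain scan to help trace faint cell bodies, but never exclude a cell for lacking it.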